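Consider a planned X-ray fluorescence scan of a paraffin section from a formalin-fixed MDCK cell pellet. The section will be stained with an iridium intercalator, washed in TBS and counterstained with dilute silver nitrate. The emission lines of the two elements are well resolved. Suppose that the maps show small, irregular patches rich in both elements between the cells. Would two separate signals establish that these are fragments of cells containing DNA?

Each pixel reports all of an element present, so silver signal = sample-bound silver + deposited silver, and likewise for iridium. Coincidence establishes cellular material only if shared deposits are absent. Yet in such pellets, iridium, TBS and 10 µM silver nitrate produce flakes containing both metals. One flake raises both signals, however well the detector resolves them, so the patches cannot be taken as cell fragments. Removing silver removes the mixed deposit term. Scan an adjacent section stained with iridium but no silver, and take boundaries from other channels.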